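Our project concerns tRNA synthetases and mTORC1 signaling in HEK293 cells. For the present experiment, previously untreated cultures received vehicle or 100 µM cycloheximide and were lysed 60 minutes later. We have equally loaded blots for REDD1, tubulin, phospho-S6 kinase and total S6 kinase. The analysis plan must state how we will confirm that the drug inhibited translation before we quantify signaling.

The customary check is to look for loss of short-lived REDD1, and its weakness is that abundance reflects degradation as well as synthesis. After days of synthetase depletion, both can adapt, so REDD1 may look normal even when most translation is gone. Such experiments require metabolic labeling and, if synthesis is down, inhibitor controls of the same depth and duration.

These cultures were treated for only an hour, with no prior depletion. Existing REDD1 decays rapidly once its replacement stops, and there has been no prolonged period of adaptation. We will therefore use the customary check.

We will quantify unsaturated bands, normalize REDD1 to tubulin, and divide each treated value by its paired vehicle value. A marked, reproducible fall will be accepted as confirmation of an acute block, without converting it into a percentage of synthesis. If REDD1 persists, we will check the drug stock and antibody specificity.

Signaling will be reported as phosphorylated over total S6 kinase, with both signals also shown separately. No labeling experiment is needed for this purpose.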